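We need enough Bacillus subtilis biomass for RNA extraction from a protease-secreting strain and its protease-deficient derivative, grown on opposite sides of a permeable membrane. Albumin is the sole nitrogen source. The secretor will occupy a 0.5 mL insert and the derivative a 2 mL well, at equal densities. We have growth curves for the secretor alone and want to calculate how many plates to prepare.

Plate number depends on the mixture's yield. Cell number is density D times volume V, and digestion products cross the membrane, so non-producers (n) and producers (p) form one population:

f = DnVn / (DnVn + DpVp).

Equal densities cancel, giving 2/2.5 = 0.8. With four non-producers draining nutrients for each cell paying for protease, neither strain may grow measurably. Swap compartments, making f = 0.2, to favour growth.

Findings vary, and mixtures of other organisms can match or outyield pure producers. Before counting plates, vary ratio and albumin concentration in one layout, following each mixture to its plateau.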